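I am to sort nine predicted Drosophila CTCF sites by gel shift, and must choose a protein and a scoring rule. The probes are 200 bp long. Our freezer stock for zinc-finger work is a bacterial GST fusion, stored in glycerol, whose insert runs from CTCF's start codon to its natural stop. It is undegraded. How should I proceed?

A recombinant stand-in makes me ask what has been left out, since binding can fade without the components that normally support it. Some antibody fragments, for instance, recognise their receptor on cells only while it holds a particular drug. With fly CTCF, the eleven fingers alone can miss sites that the whole protein binds, possibly through lost contacts or poor folding, so their negatives are inconclusive.

But that requires a truncation, and this insert is the entire coding sequence. Bacteria can make that protein in active form, so I have nothing to reclone. I'll use the stock, starting with 0.2 µg and the ordinary GST and unrelated-probe controls. Candidates that stay unshifted across a titration that shifts a known site will be scored negative.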